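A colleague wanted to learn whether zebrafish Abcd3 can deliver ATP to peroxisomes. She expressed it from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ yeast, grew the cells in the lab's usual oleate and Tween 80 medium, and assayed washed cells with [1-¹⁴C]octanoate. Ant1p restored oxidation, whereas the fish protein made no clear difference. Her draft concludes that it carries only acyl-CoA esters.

The conclusion is premature, because this medium favours a false negative. Both oleate and Tween 80 supply oleoyl-CoA, which human ABCD3 handles well and which seems to compete with ATP. The fish protein may share that preference. Rescue by Ant1p shows that the assay works, but cannot show that the medium suits an acyl-CoA transporter.

She should drop both additives and grow the main cultures on 2% ethanol overnight at 28°C. Induction will be weaker, but sufficient for measuring octanoate oxidation. She should then incubate washed cells with 10 µM labelled octanoate for an hour, total the labelled CO₂ and acid-soluble products, and divide by time and cell number. The baseline must be empty vector from the same medium.

Parallel cultures with oleate added back will test whether any gain diminishes, as competition predicts. That check matters because carbon source also affects metabolism and expression, and competition has not been demonstrated with purified transporters. A positive result would still need a peroxisomal ATP sensor to distinguish ATP delivery from CoA supply.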